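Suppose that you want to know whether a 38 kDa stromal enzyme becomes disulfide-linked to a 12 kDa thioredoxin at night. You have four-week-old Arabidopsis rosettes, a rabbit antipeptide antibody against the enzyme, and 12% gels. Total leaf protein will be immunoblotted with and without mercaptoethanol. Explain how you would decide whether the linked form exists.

Model answer: The obvious evidence would be a signal at a predicted position. Yet unrelated substances can share a position, and their signal is then credited to whichever was expected. In anion-exchange chromatography, something from unwashed glass vials elutes almost with arginine and inflates its reading.

Here the predicted 50 kDa coincides with the abundant Rubisco large subunit, RbcL, so I could report a complex that does not exist.

Disappearance on reduction would not protect me. Limited evidence indicates that nonspecific antibody signal at RbcL can increase when reductant is omitted, for unknown reasons. I would therefore suspect RbcL first in any such band.

I would trap thiols by acid extraction and alkylation, split each extract, and overlay the antibody image on a total protein stain. A band matching RbcL in position and shape would provisionally count as background. I would then run an enzyme knockout without reductant. Persistence would show off-target signal, whereas a real complex should vanish. Only then would I test for thioredoxin.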